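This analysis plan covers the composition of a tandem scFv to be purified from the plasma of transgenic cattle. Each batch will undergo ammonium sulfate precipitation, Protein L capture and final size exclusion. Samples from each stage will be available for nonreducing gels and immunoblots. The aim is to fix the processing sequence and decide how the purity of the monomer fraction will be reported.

Protein L eluates will be treated as mixtures. Despite binding charts, they contain bovine IgG, albumin–product complexes and bovine kappa chain. Each neutralized eluate will be exchanged into phosphate-buffered saline, pH 7.2, and passed over Protein G to remove most IgG. The flow-through, which holds the product, will proceed to Superdex 200 to reduce albumin. A single peak will not count as proof of purity, because a kappa species, about 50 kDa on nonreducing gels, accompanies the monomer. We will report that fraction as monomer containing residual kappa chain.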